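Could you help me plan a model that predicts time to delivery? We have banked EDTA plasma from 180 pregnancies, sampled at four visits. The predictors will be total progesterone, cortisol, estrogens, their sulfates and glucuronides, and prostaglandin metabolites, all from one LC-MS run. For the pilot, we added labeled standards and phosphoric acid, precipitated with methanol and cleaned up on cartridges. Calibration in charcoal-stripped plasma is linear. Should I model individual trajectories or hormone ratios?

Use trajectories of log concentrations with a few prespecified ratios, but revise the extraction before thawing the bank. Bound hormones can be discarded with precipitated protein, and phosphoric acid can make recovery worse. Binding proteins change during pregnancy, so losses could distort your trajectories despite linear calibration.

The key change is to replace the acid with a brief proteinase K digestion, which probably frees the hormones before the pellet forms.

1. Equilibrate 500 µL of plasma with labeled standards for 5 minutes at 4 °C.
2. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2. Shake hard at 37 °C for 15 minutes.
3. Precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake for 10 minutes, then spin at 3,200 × g for 10 minutes, both at 4 °C.
4. Combine 750 µL of supernatant with 450 µL of water, bringing methanol to about 25%.
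5. Apply this to 20 mg of conditioned HLB. Wash with 1 mL of water and 1 mL of 5% acetonitrile, then elute with 1 mL of acetonitrile.

The evidence for digestion is limited, so test it against undigested aliquots at three spike levels. Percent recovery is 100 × (raw area spiked before preparation)/(raw area spiked afterwards), divided by the fraction transferred, about 0.59, when the spikes are equal. Internal standard ratios would hide the losses.

Stripped plasma may bind differently from your samples, so also compare endogenous yields in nonpregnant and late-pregnancy pools. Confirm that yields level off with digestion time, and include an enzyme blank and reference plasma.

Then randomize participants across batches, rerun the pilot samples and fit a time-to-event model that accounts for gestational age. Use only measurements available at each prediction date, and keep each woman's visits together during cross-validation.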